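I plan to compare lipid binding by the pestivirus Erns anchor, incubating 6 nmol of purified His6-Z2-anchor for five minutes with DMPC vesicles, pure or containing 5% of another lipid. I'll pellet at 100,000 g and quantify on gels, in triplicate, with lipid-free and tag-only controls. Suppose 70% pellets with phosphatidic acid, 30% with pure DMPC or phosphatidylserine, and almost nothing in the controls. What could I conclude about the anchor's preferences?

Let's imagine we report a phosphatidic acid preference, and it later proves wrong despite clean controls. Working backwards, the gel tells us how much protein reached the pellet. The lipid-free control excludes protein that sediments by itself, and the tag-only control excludes binding by the tag alone. Neither tells us how much lipid pelleted.

So could the anchor bind all the vesicles equally, with some simply sedimenting better? Small vesicles can pellet incompletely, and amphipathic helices can break DMPC into small particles, particularly near its transition at about 24 °C. But to turn equal binding into 70% versus 30%, we would need more than a twofold difference in recovery between preparations that are 95% identical. That is possible, but not the likeliest explanation with matched preparation and temperature. Measuring phosphate in the pellets would settle it.

Going back another step, could Z2 change how the attached anchor behaves? The tag-only control can't see that, and the tag's bulk or charge could shift overall affinity. However, the same fusion meets every vesicle, so it would have to favour phosphatidic acid selectively, including over another anionic lipid, while showing no binding of its own. That is unlikely to create this ranking, although the absolute percentages belong to the fusion.

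We can therefore conclude that the anchor associates with DMPC membranes and prefers those containing phosphatidic acid under these conditions, with a little over twice as much protein recovered. Phosphatidylserine at 5% gives no detectable improvement, so simply adding negative charge isn't sufficient. We haven't shown a dedicated binding site, because phosphatidic acid's small headgroup and potentially higher charge could both favour helix insertion. A lipid titration would tell us how large the affinity difference is.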